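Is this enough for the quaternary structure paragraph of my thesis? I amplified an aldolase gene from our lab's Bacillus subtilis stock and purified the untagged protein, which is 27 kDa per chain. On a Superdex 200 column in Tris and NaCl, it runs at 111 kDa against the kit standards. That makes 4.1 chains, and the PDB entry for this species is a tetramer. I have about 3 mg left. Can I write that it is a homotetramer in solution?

Not yet. A 162 kDa hexamer that is compact, or partly falls apart as the column dilutes it, could also elute there. Elution reports hydrodynamic size, and the calibration itself may be uncertain by around 25%. Matching the PDB doesn't settle it, since annotations can miss solution states and the deposited protein may differ from yours.

Here is how I would spend those 3 mg.

1. Sequence your insert and compare it with the deposited chain. A single cysteine peculiar to your stock could reorganise the complex, although most proteins probably hold no such surprise.

2. Load reduced and non-reduced samples on an SDS gel. A 54 kDa band that vanishes on reduction points to disulfide-linked pairs. In that case, measure native mass with and without DTT, or make a variant lacking the cysteine.

3. Get real masses, preferably from two instruments. This matters most. Mass photometry near 100 nM will distinguish 108 from 162 kDa in your buffer, but won't see your monomer. Native MS will, over about 0.2–40 µM, after exchange into ammonium acetate. Treat its intensities as relative. SEC-MALS also avoids shape bias, though overlapping species are averaged.

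4. Do a dilution series, reading each sample immediately and again later. If the ratios move, you have an equilibrium (for a monomer–dimer step, Kd = [monomer]²/[dimer]). If a mixture stays put, suspect covalent links or kinetic trapping.

5. Should you add SAXS, fit the full profile with mixtures that include a hexamer. The forward-scattering mass is an average that carries your concentration error, so it can falsely confirm the column.

6. AlphaFold Multimer can supply trial models at various copy numbers. Screen those above ipTM 0.85 for clashes or broken symmetry, and remember that it can miss hexamers and disulfide effects.

Once the methods agree at comparable concentrations, list the species with concentration, buffer, redox state and variant. Until then, write "apparent mass 111 kDa, provisionally tetrameric".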